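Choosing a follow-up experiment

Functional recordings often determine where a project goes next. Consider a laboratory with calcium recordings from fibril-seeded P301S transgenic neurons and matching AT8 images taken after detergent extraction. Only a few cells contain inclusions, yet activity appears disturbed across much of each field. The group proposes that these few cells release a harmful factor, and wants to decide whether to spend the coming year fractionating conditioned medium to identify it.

The proposal assumes that the surrounding neurons have no pathology of their own. Extracted images cannot establish this, because detergent can remove diffuse and punctate phospho-tau that seeding has induced in many cells. That pattern has little replication, and functional findings differ among laboratories, so it must be tested locally.

Fix seeded and unseeded P301S cultures in 4% paraformaldehyde before any detergent, then permeabilise and stain for AT8 and a neuronal marker. Where AT8 distinguishes the conditions, repeat the recordings and stain without extraction. Using unseeded cells as the baseline, assign neurons blind to inclusion-bearing, early-pathology and apparently unaffected classes. Where AT8 is abundant in both, as it may be under viral overexpression, score only inclusion status by MC1, pFTAA or extraction.

Then compare the activity of negative neighbours with unseeded P301S neurons, including seeded and unseeded wild-type cultures as further controls. If disturbance is confined to cells with their own pathology, the case for fractionation weakens. Disturbance in negative cells leaves both network effects and undetected pathology open, and does not demonstrate a released factor.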